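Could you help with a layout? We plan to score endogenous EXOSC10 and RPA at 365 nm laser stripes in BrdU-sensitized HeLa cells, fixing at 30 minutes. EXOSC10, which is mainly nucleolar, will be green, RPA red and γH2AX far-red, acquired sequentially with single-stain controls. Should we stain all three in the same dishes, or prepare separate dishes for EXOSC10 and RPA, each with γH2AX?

Bleed-through is the usual objection to three colours, but your sequential acquisition and single-stain controls cover it. What matters more is that one target starts out packed into a compartment away from where you will measure it. Such a store outshines faint signals nearby and probably limits how much protein can reach them. For you, nucleoli will make EXOSC10 stripes hard to see, and you could conclude that many damaged cells recruit RPA alone.

Use separate dishes, because EXOSC10 needs a pretreatment that doesn't belong in an RPA assay. One hour before irradiation, add actinomycin D to 40 nM, which is 2 µL of a 40 µM stock in 2 mL. This preferentially inhibits RNA polymerase I and moves EXOSC10 into the nucleoplasm, where its stripes stand out. Keep the drug in any replacement imaging medium. It also intercalates into DNA and stresses nucleoli, so leave the RPA dishes untreated and check background γH2AX with drug alone.

Don't raise the concentration in the hope of brighter stripes. EXOSC10 recruitment appears to need polymerase II transcription, which high doses also block, so hold those dishes at 40 nM.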